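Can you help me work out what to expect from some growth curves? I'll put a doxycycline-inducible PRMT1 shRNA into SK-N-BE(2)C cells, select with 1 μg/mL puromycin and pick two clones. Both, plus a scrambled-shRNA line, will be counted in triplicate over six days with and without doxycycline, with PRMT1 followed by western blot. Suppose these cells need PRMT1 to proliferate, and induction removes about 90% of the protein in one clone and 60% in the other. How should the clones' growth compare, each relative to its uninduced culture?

Besides inducing the hairpin, doxycycline inhibits mitochondrial translation and can slow growth. At usual induction doses, roughly 0.1 to 1 μg/mL, this should be small beside the loss of a required enzyme, and the scrambled line measures it. Puromycin selection is shared by each clone's induced and uninduced cultures, so it should largely cancel.

The hairpin could also repress partly matching transcripts, which a scrambled sequence would not reveal. To reverse the ranking, however, that toxicity would have to be substantially greater in the clone with weaker knockdown. Both carry the same hairpin, so off-target effects should generally rise alongside PRMT1 depletion. Rescue with resistant PRMT1 would matter for proving dependence, but dependence is assumed here.

The clone losing 90% should therefore show the larger deficit relative to its uninduced culture, and may plateau. The clone losing 60% should slow less, possibly only slightly if the remaining enzyme is nearly sufficient, while the scrambled line should change little. The curves should separate after roughly two to four days, as existing PRMT1 and methylated substrates are degraded or diluted. Refreshing doxycycline about every two days and keeping uninduced cultures subconfluent will preserve that separation through day six.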